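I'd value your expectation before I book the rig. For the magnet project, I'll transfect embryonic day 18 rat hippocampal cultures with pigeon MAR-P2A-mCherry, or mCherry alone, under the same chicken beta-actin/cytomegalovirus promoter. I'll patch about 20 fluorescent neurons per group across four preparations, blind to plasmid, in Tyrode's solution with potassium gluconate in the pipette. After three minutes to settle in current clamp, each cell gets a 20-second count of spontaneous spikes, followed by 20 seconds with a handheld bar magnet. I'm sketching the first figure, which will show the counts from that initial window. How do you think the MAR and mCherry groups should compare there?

Spontaneous spiking in these cultures comes from each neuron's own ion channels and the synaptic drive from its neighbours, most of which will be untransfected. P2A gives you MAR and mCherry as separate proteins, so both groups carry the fluorophore, use the same promoter and go through the same transfection and dialysis with potassium gluconate. In that first window the magnet hasn't been applied, so the only real difference is the presence of MAR.

Could expressing it shift excitability by itself? It would need to alter a resting conductance, change synaptic input or make the cells appreciably sick. MAR is a small iron-sulfur assembly protein, with no channel pore or known direct role in setting membrane potential, and most of the general burden of overexpression is shared with your control. I can't rule out a subtle effect, but I see no reason to predict one in either direction. It would also have to be sizeable to show up, since 20-second counts vary widely, with some neurons silent and others catching a network burst.

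So I expect the MAR and mCherry groups to look much the same, with broadly overlapping counts and no consistent difference across the four preparations. I'd sketch two similar, right-skewed clouds of about 20 points each, probably with several zeros, and mark the medians and colour the points by preparation. Those counts then give each cell its own baseline for the magnet window. Go ahead and book the rig.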